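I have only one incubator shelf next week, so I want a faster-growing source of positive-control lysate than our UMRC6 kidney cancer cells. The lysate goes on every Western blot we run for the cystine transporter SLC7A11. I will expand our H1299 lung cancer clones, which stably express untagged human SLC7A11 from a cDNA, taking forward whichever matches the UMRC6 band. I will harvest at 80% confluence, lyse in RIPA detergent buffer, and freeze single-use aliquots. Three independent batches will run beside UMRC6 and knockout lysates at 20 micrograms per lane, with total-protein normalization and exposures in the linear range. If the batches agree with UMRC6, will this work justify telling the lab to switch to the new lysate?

A positive control has to give a dependable band at the right position, showing that transfer and detection worked. Could SLC7A11 made from a cDNA differ enough from the UMRC6 protein to matter? It is human and untagged, so the epitope and expected mobility are the same. H1299 cells may contribute some endogenous SLC7A11, but that is simply more of the correct antigen. Running UMRC6 and knockout lysates alongside addresses whether the band is the right one.

What if expression is only mostly stable? A clone might lose a tenth of its signal over several passages, but a slightly weaker band still serves as a positive control. Frozen single-use aliquots also keep that drift from compounding between blots. Two milligrams of lysate supplies a hundred lanes at 20 micrograms, so few expansions are needed, and three independent batches will show whether preparation is reproducible.

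Might the transporter harm the cells making it? High SLC7A11 increases cystine uptake, and reducing cystine consumes NADPH, leaving cells vulnerable when glucose runs out. However, the clone is being chosen to match a level UMRC6 already tolerates, and harvesting at 80 percent confluence makes glucose exhaustion unlikely in routine culture. H1299 cells grow quickly enough that a small burden should not erase the advantage.

Could the apparent agreement be false? Saturated bands can hide large differences, and membrane proteins can extract incompletely or aggregate. Linear-range exposures with total-protein normalization deal with saturation, while poor extraction or aggregation would show directly as a weak or shifted band in the very lysate being tested. I see nothing that would turn a small remaining mismatch into a wrong conclusion on later blots.

Yes, if the three batches agree with UMRC6, I am confident that the work justifies telling the lab to switch. Go ahead as planned.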